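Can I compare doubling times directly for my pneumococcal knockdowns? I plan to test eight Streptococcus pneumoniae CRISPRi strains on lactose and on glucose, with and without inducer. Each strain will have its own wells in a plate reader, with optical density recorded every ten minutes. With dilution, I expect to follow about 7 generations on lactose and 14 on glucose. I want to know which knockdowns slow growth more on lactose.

**Best answer:** Yes, compare them as usual. Unequal generations matter in pooled S. pneumoniae CRISPRi screens, where guide log2 fold changes fail to scale linearly from 7 to 14 generations and simple division can suggest false hits. Your strains grow separately, and you read each rate straight from its curve, so no pooled fold change is being rescaled. Fit the natural log of blank-corrected density against time during exponential growth. Doubling time is ln(2) divided by that slope. Then compare each strain's induced-to-uninduced rate ratio between the two sugars.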